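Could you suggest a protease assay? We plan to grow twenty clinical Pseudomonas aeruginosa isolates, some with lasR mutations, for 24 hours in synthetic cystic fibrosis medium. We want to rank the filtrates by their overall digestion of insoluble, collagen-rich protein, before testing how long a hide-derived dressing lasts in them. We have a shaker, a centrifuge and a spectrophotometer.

Your filtrates contain several enzymes that feed one measurement, so losing some may leave the total little changed. Something similar happens in worms that still learn an odour with one contributing neuron type silenced, probably because other neurons take over. With hide powder azure, certain lasR mutants read as normal despite losing most of their activity on casein and elastin, possibly because other proteases sustain the signal.

That misleads only if you use the total to infer which enzymes are present. You want the overall digestion of hide-like material, and a mutant filtrate that digests it well deserves its high rank, whichever enzyme is responsible.

Use hide powder azure as usual. Shake equal amounts with each filtrate at 37°C, centrifuge, and read the released dye at 595 nm against a sterile medium blank. Rank the replicate means, staying within the linear range.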